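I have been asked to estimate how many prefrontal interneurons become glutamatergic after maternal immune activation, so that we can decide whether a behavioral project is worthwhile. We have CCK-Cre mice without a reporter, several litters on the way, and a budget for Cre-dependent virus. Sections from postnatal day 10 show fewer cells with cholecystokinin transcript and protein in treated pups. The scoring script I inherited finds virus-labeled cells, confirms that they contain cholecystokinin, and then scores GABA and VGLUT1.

That confirmation step could delete most of my answer. Recombination needs only enough Cre protein, which may linger or be supplied by transcription too weak to detect. Neurons that recently lost cholecystokinin may therefore still be labeled, and the script would reject them as leak.

First I need a baseline, so I will measure the fraction of Cre-positive cells expressing cholecystokinin in age-matched controls.

The deciding step is to stain treated and control tissue for Cre itself at the injection age, alongside cholecystokinin protein and separately alongside its transcript. For each pup, I will divide Cre-positive, marker-negative cells by all Cre-positive cells. If treatment raises that fraction while Cre totals hold steady, the affected cells are reachable. Repeating this at neighboring ages gives me an injection window. If Cre is already gone, I must inject earlier or breed in a permanent lineage label.

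Within that window I will inject a herpes simplex vector, which labels in about three days. AAV usually takes weeks to peak.

My population is every transduced cell that had sufficient Cre between injection and collection. I will count them all, and only then classify them by cholecystokinin, GABA and VGLUT1. The excess of labeled, GABA-negative, VGLUT1-positive cells over controls, divided by labeling efficiency, gives my estimate. These final stains cannot tell me whether a given cell lost its marker before or after injection.

I will check leak in injected Cre-negative littermates, and death with apoptosis staining and total neuron counts. Then I will divide the excess of labeled, marker-negative cells by labeling efficiency and compare it with the fall in marker-positive cells in the same region. A shortfall would suggest that some escaped labeling.

The evidence for retention is limited to small groups of neonatal mice, and its mechanism and duration are unknown, so I will run our Cre stains before committing the remaining litters.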